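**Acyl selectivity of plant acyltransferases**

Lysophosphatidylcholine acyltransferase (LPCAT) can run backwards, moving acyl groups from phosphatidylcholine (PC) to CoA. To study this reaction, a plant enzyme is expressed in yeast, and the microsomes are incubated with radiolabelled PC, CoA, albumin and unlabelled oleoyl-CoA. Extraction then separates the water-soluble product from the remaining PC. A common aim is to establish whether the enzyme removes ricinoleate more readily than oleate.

The answer requires both extraction phases. Yeast thioesterases hydrolyse ricinoleoyl-CoA roughly five times faster than oleoyl-CoA, and albumin effectively shields only the latter. Unlabelled acyl-CoA does not prevent the loss. Almost all transferred ricinoleate therefore enters the chloroform as free acid, and analysing acyl-CoA alone can invert the apparent preference.

After extraction with acetic acid and chloroform/methanol, separate the chloroform phase by thin-layer chromatography and count each free fatty acid. Wash the aqueous phase and denatured albumin three times with chloroform. Saponify them together, acidify, extract, then separate and count the fatty acids. For each acyl group, calculate:

Transfer = (acyl-CoA dpm + free acid dpm − control dpm) / specific radioactivity.

The control is the corresponding sum from empty-vector microsomes.

Because phospholipases also liberate fatty acids, include a reaction containing the CoA scavenger dithionitrobenzoic acid (DTNB) in excess over free thiols. CoA-dependent release should fall to traces. Simply omitting CoA is inadequate, since thioesterases regenerate it from the added acyl-CoA. Other hosts and other unusual fatty acids require their own product stability tests.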